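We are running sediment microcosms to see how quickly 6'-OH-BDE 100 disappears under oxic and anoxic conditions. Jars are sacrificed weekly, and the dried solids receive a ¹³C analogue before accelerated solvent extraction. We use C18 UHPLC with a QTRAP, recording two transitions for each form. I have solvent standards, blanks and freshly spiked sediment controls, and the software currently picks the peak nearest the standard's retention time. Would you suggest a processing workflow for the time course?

Sum two peaks in each channel before you calculate any ratio: the parent and its slightly earlier-eluting product. Both native and labeled 6'-OH-BDE 100 convert into this unidentified OH-pentaBDE, which appears in the same transitions, and your extraction increases the conversion. Your current setting discards that signal, so late jars could read as nondetects while analyte remains. The label rescues a parent-only result only if conversion is equal and the parent stays measurable.

Set up the processing as follows.

1. Compare a freshly spiked, extracted control with a solvent standard. Measure the spacing of the pair and the fraction converted, which is not known in advance.
2. Widen the window to hold both peaks, allowing for drift. Anchor each injection on its own labeled pair, because sediment extracts shift retention.
3. Require each native peak to coelute with a labeled one and show the second transition. Reject all others, as they may be different OH-pentaBDEs. Inspect the earlier position even in jars with no parent, and mark product-only detections.
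4. For every standard, blank and jar, compute R = (native parent + native product)/(labeled parent + labeled product).
5. Calibrate with R = a × (native/labeled concentration ratio) + b. Then use C = [(R − b)/a] × M/W, with M in ng of label and W in g of dry solids.
6. Compare the product's fraction of the total in the two channels. A difference may mean unequal conversion, an impure standard or a coeluting isomer. Your label was absent during incubation, so investigate any native excess that grows with time before fitting rates.
7. Determine label recovery and corrected native spike recovery from summed areas, for both oxic and anoxic sediment.

Similar response of parent and product is an untested assumption, and even summed results may reach only a little over half the true concentration. Present the recoveries with your decay curves.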